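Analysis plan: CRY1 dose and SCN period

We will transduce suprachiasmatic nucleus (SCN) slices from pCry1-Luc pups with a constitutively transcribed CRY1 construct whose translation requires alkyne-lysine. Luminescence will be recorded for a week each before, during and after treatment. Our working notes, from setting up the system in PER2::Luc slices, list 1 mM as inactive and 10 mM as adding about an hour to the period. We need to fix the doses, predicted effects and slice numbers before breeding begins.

The usual approach would be to power on the earlier effect and drop the inactive dose. That assumes the two lines are equally sensitive. However, PER2::Luc replaces a binding partner of CRY1 with a fusion protein, and SCN carrying it tends to respond less to added CRY1 than pCry1-Luc SCN, where PER2 is native. Similar untreated periods do not rule this out.

1. We will raise the predictions by a provisional 0.7–1 h. We therefore expect about 2 h at 10 mM, roughly double the earlier value, and close to an hour at 1 mM. Multiplying the old values would wrongly leave the low dose at zero.

2. We will retain 1 mM. The two primary comparisons will test the change in period at 1 mM and 10 mM against vehicle.

3. We will power for a discounted low-dose effect of 0.6 h. At 80% power, each group needs about 19 × (SD/effect)² + 1 slices. An assumed SD of 0.6 h gives 20.

4. We will allow for stronger damping, which can leave slices without a measurable period. The 10 mM group will have 25% more slices, making 25, and a secondary 5 mM group will provide an intermediate dose. Exclusions will be reported by group.

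5. We will refine the effect and SD in a pilot that runs both lines with one virus batch. This matters because evidence for the adjustment is limited, and the fusion has not been shown to cause the difference.

6. We will accept lengthening as real if it persists over several cycles, reverses on washout and appears in calcium recordings from the same slices. A fixed reporting delay can shift phase, but it cannot change steady-state period.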